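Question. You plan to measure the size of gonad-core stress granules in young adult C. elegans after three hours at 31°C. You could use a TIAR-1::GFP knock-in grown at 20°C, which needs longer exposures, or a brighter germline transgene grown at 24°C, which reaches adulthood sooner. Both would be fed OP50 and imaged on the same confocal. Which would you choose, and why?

Model answer. The options share a test but differ in the life that precedes it. Because physiological states persist, identical treatment need not produce identical responses. One Bordetella mutant, for instance, grows or fails in the same broth depending on which agar it came from, although the cause is unknown.

Here the corresponding variable is rearing temperature. Choosing for brightness also means choosing a different physiological state, and would make core granules seem small or absent.

Specifically, growth at 24°C nearly eliminates large heat-induced core granules, possibly through acclimation. The loss is easily overlooked because oocyte granules and hsp-16.2 induction remain. I would therefore choose the knock-in, keeping it fed at a verified 20°C from hatching. I would heat sealed, seeded plates 18–20 hours after mid-L4 and image immediately, expecting large core granules in at least about 85% of heated animals and no more than about 5% of unheated controls.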